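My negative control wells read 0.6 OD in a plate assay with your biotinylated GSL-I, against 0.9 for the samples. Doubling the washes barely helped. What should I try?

Most likely the lectin is binding something in the control wells, which washing won't fix. GSL-I recognises α-galactose and α-GalNAc, and α-galactose is common on non-primate animal proteins, including those in serum, milk, gelatin and some BSA. Switch to a carbohydrate-free blocker, in your diluents too. If you use a capture antibody, suspect that as well, especially one made in mouse cells. The next possibilities are too much lectin, then streptavidin conjugate sticking.

One plate should separate these. Run your negative control as usual, without lectin, without any coating protein, and with lectin preincubated for 30 minutes in 200 mM galactose. Do this with both the old and new blockers, and include a positive, such as mouse laminin.

If the signal persists without lectin, dilute the conjugate another two- to fivefold, check that substrate alone stays colourless, and remove possible biotin sources such as milk. If galactose removes it, the lectin's sugar-binding site is involved, and the uncoated wells and blocker comparison will show where it's binding. Should all those wells be clean except the ones receiving negative sample, look for serum or culture medium in that sample. If that sample is a yeast-made glycoprotein, it may itself bind GSL-I despite lacking galactose. This doesn't hold everywhere, so check it against your test protein digested with α-galactosidase and α-N-acetylgalactosaminidase, and use the digest as your negative if it reads lower.

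If galactose makes no difference but omitting lectin does, the binding is nonspecific, so titrate the lectin from 2 down to 0.1 µg/mL and choose the best ratio of sample to blank. TBS with 0.05% Tween 20 and 0.1 to 1 mM calcium chloride is a good diluent.

For an offending capture antibody, oxidise the coated wells with 10 to 20 mM sodium periodate in acetate at pH 5.5 for 30 minutes in the dark, then wash, quench the aldehydes and block. Check that it still captures. Failing that, use an Fc-free fragment or coat purified sample directly.

Aim for a blank below about 0.15. Put a sample through the galactose test too, because your 0.3 difference only counts as glycan binding if the sugar removes it.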